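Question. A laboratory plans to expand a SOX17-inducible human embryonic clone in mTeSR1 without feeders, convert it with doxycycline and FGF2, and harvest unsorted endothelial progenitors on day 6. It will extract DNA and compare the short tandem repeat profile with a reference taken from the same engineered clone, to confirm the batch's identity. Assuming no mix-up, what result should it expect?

Model answer. One might worry that inserting SOX17 altered the profile, but the reference already includes that insertion.

The subtler issue is that cells enter a fixed procedure still influenced by how they were grown. That can happen here: without several passages in E8, the harvest may be only 50–65% CD31+CD34+, instead of about 90%. To mislead, however, this effect needs a measurement that distinguishes converted cells from the rest.

Repeat lengths are inherited from the founding clone, and are the same whether or not a cell becomes endothelial. Any mixture of the two therefore gives the same profile. The laboratory should expect a match, and can keep its mTeSR1 cultures, extract DNA from the whole harvest and run the ordinary identity test.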